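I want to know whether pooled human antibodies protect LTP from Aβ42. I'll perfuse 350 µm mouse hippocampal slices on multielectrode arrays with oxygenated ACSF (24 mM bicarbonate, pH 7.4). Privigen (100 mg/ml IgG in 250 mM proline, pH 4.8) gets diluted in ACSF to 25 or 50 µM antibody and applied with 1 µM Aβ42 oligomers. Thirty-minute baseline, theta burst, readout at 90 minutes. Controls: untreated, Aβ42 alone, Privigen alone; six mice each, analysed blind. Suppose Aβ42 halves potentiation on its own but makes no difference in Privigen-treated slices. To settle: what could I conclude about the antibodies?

The proline comes along with the antibody. At about 150 kDa, 25 and 50 µM IgG are 3.75 and 7.5 mg/ml, so Privigen is diluted only about 27-fold and 13-fold. That leaves roughly 9 and 19 mM proline in the bath, compared with the low micromolar levels normal in CSF.

This is enough to matter. At millimolar concentrations, proline is a weak agonist at glycine receptors and ionotropic glutamate receptors, including NMDA receptors. It could depolarise neurons, alter transmission or shift the threshold for LTP, all of which overlap with the processes Aβ42 disturbs. The acidity is a smaller concern, since gassed bicarbonate should absorb most of it.

The Privigen-alone group doesn't resolve this. Normal LTP there would argue against a gross effect on the slices, but proline could still change their susceptibility to Aβ42. If Privigen alone reduced LTP, the lack of a further fall could be occlusion. Comparing the two doses won't help either, because proline and IgG double together. Every slice that receives antibody also receives proline, so blinding and replication can't separate them.

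I could conclude that Aβ42 has no detectable effect in the presence of the Privigen formulation. I could call that protection if Privigen-treated slices retain normal LTP and the Aβ42-by-Privigen interaction supports it. Antibody binding to oligomers is plausible, but I couldn't yet attribute the result to the antibodies.

I'll add matched proline at both concentrations, with and without Aβ42, and test Privigen after buffer exchange into ACSF, watching baseline responses during wash-in. If exchanged IgG protects and proline doesn't, the effect belongs to the antibody fraction. If proline protects and exchanged IgG doesn't, it belongs to the stabiliser.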